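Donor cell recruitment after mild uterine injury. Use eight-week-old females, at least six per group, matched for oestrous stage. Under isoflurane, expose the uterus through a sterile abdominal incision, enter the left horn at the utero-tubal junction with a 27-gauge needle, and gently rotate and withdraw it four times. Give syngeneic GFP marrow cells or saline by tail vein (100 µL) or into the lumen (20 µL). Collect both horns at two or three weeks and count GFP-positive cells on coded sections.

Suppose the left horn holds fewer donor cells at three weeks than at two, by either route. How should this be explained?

I start with what these cells are. Marrow is overwhelmingly haematopoietic, and no conditioning is described, so I expect very little lasting engraftment to replenish the donor population. Many cells reaching the injured horn will be leukocytes that later die or leave. Each count therefore reflects arrivals minus losses.

Could scarring make the later tissue less hospitable? It would have to replace a substantial part of the lining between weeks two and three. Four gentle turns of a 27-gauge needle should heal largely within days in a cycling mouse, so I think that unlikely. A trichrome stain would show it.

Next I ask whether the two harvests are comparable. Seven days is not a whole number of four- or five-day cycles, so matching at surgery alone would not match collection. Oedema and leukocyte traffic could then shift counts appreciably. I take the stated matching to include harvest, and would confirm this by smear and express counts per total nuclei.

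The later mice have also had another week to respond to GFP, which is foreign even on a syngeneic background. This would not cancel between routes, and saline recipients cannot reveal it. Rejection tends to be weak in C57BL/6 mice and stronger in BALB/c, so it could contribute, but I don't need it to explain a decline in mostly short-lived cells.

I would explain the fall as limited persistence of a single dose, most likely through ordinary turnover and departure as the injury resolves. It doesn't show that recruitment failed or that the lining scarred. I would co-stain for CD45 and compare the right horn, spleen and marrow. A fall mainly in the left horn would support local resolution, whereas a parallel fall everywhere would indicate general donor cell loss. Separating that from rejection would require GFP-tolerant recipients.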